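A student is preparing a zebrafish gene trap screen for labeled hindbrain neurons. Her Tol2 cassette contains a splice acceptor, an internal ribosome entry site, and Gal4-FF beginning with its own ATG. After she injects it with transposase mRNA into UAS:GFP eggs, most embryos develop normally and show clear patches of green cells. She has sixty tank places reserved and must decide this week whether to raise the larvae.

**Question 1. Under what conditions can Gal4-FF leave a screen with no lines?**

The risk arises when Gal4 has no start codon and exists only as a fusion to the trapped protein. A weak activator, made at endogenous levels and encumbered by a partner, probably cannot drive enough reporter to be seen. For that design, Gal4-VP16 is the default, and weaker activators should be compared with it in injected embryos first.

**Question 2. Does her cassette meet those conditions?**

It does not. Her Gal4-FF has an ATG and a ribosome entry site, so it is translated as a separate protein. Gal4-FF works well when it supplies its own start codon, and she has no reason to replace it or to build a Gal4-VP16 version for comparison.

**Question 3. What should she do this week and afterward?**

She should raise the healthy, fluorescent larvae as planned. Once they mature, she should cross them to UAS:GFP fish, keep offspring with hindbrain expression, outcross those to establish lines, and locate the insertions by inverse PCR.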